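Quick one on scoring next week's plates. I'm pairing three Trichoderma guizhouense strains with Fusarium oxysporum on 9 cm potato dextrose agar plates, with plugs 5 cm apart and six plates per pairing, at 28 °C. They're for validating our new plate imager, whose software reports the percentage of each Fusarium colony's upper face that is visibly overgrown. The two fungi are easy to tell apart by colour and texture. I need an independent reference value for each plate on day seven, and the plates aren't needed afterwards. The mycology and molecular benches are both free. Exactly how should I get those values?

Start with what the imager claims to measure, which is the share of the Fusarium colony's upper face that looks overgrown. Your reference needs to measure that same thing by a separate route, so it helps to ask how the two could agree, or disagree, for the wrong reason.

One possibility is that Fusarium survives beneath the Trichoderma, or that Trichoderma threads run further than you can see. Both are plausible, and they would matter if you were measuring killing or colonization. Here they do not, because the claim concerns only visible cover. Plating out samples or running qPCR would measure viability or DNA, and a mismatch would tell you nothing about the software's accuracy. The free molecular bench is no reason to use it.

Another possibility is mistaking one fungus for the other, but you have said colour and texture separate them easily. The edge of the Fusarium colony may be less obvious where it is covered. Its outline and pigment can usually be followed by looking at the plate from both sides, while overgrowth itself should be judged only from above.

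The last possibility is false agreement because your reference borrows from the machine. Using its images could share its lighting or scaling errors, and seeing its outlines could steer your hand. A separate photograph and coded plates remove both problems. With only eighteen plates, tracing every one is a modest job and more precise than estimating by eye.

On day seven, straight after imaging, photograph each plate from directly above with a separate camera, lid off and a ruler at agar height. Without seeing the software's results, hand-trace in ImageJ the whole Fusarium colony, including its covered part, and then the visibly overgrown portion. Divide the overgrown area by the whole and multiply by 100. I am confident this is the right reference.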